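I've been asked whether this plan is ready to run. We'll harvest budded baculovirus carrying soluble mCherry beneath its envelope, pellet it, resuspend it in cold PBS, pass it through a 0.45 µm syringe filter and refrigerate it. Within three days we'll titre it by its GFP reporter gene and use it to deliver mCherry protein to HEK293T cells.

Storage is the obvious worry, but three days is well inside the two weeks these stocks keep at 4 °C.

What bothers me is that something loosely held must survive processing, while we check something sturdier. Purification can strip the first and spare the second. Extracting yeast DNA probably destroys fleeting RNA–DNA hybrids in this way, while stable ones at a control gene remain.

Our loose component is mCherry, and our sturdy one is the genome. We could see dim cells and blame poor packaging.

So it isn't ready. Filtering concentrated baculovirus can severely cut protein delivery while barely lowering titre, probably by shearing the envelope. I'll move the 0.45 µm filtration to the clarified, dilute supernatant, which is known to give working stocks. Then I'll pellet in sterile tubes, resuspend gently in sterile PBS and aliquot unfiltered, judging each handling step by cellular mCherry at 4–8 hours.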